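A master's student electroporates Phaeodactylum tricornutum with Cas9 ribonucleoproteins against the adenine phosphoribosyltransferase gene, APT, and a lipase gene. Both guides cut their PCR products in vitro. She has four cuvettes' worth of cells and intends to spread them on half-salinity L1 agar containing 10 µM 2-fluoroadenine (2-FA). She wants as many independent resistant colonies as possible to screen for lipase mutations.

**1. Which change to her plates would give her more knockouts?**

She should add 5 µg/ml adenine alongside the 10 µM 2-FA. This substantially improves recovery of freshly edited cells, and unedited cells still fail to grow. She should plate everything after about two days without selection, then wait at least two weeks.

**2. Why might she wrongly reject that change?**

Knockouts cannot salvage adenine through APT and can make their own purines, so the supplement looks useless. It also harms wild-type cells and might be expected to compete with the drug. However, none of these arguments measures whether newly edited cells form colonies. The mechanism of the benefit is unknown.

**3. How can she verify the gain?**

Direct evidence is limited, so she should divide one transformation equally between 2-FA plates with and without adenine. Guide-free controls should stay clear on both. After restreaking and genotyping both APT alleles, she calculates yield as colonies × fraction confirmed edited ÷ cells plated. The lipase locus needs its own genotyping.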